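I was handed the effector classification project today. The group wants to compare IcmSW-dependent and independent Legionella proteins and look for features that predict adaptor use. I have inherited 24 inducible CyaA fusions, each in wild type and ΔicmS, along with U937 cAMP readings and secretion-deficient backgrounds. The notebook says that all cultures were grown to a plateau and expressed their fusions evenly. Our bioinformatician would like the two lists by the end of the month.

Any predictor will inherit my labels, so I need to trust them first. The plateau worries me. Cells lacking IcmS break down DotL as they reach stationary phase, and losing that coupling protein depresses export generally. Treating the strains alike didn't protect us, since only the mutant suffers. Independent proteins could land on my dependent list and blur any real pattern.

Can I rescale the old readings? I have no established size for the bias, so I'd be guessing. I'll remeasure, and run RalF at both phases to gauge it.

First I'll blot hourly samples to find when the mutant's DotL starts fading. Then I'll give early exponential cultures about 2.5 hours of IPTG and take them in late exponential phase, ahead of that point. The transporter is already working by then. I'll wash them, spin matched numbers onto U937 cells, and measure cAMP after an hour.

Each score will be (mutant − background) / (wild type − background). I'll only pass on labels from runs where independent RalF scores around one and dependent SdeA scores far below it.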